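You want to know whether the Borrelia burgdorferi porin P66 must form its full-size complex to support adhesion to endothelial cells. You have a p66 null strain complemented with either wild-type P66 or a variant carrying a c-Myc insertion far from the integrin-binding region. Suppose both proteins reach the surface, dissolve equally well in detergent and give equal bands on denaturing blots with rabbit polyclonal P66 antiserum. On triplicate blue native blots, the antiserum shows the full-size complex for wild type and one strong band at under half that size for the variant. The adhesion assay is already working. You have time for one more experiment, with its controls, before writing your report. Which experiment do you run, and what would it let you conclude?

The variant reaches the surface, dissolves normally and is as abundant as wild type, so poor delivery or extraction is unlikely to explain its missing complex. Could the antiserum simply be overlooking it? It could. A polyclonal recognizes several epitopes, but its binding to a native complex may depend on very few, and the insertion might affect those. Band strength reflects accessibility as well as amount, so a bright small species need not account for most of the protein. Three matching blots exclude an accident while leaving this bias untouched.

That is only a risk, and the present data cannot give its size. Still, the variant is useful for your question only if it really lacks the complex. An adhesion assay cannot establish that, whichever way it comes out, whereas an antibody against a different epitope could overturn it directly.

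Use the remaining time to probe a native blot for the Myc tag, with a duplicate probed for P66. Run the untagged complement and null alongside as specificity controls, and try a range of anti-Myc concentrations.

A specific band at full size would mean that the serum missed an assembled population. Finding only smaller species again would support a less stable or incompletely assembled complex, while an empty lane would leave you able to say only that none was detected. I am fairly sure this is the best experiment, with the role of assembly in adhesion reported as unresolved.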